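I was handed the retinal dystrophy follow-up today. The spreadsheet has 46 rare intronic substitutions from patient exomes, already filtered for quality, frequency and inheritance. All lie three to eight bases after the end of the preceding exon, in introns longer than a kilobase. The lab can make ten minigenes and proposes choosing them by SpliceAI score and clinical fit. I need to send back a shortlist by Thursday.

Before I trust the ranking, I should ask whether this list contains a class that SpliceAI tends to miss. Branchpoint variants can score near zero despite disrupting splicing, and they need their own selection by overlap with mapped sites. New acceptor dinucleotides between a branchpoint and its acceptor also need a separate flag. Both concerns belong to roughly the last hundred bases of an intron.

These substitutions are all within the first eight bases of long introns. They sit at the donor end, many hundreds of bases from that window, and none is a deletion that could stretch into it. A branchpoint list would be empty, so there is no reason to hold constructs back for one. Changes around donors are also a job that SpliceAI suits well.

I will follow the lab's proposal. I will sort by score, look at the predicted donor losses and gains, and choose ten with good segregation and clinical fit. The constructs should include enough intron to reveal nearby cryptic donors as well as exon skipping.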